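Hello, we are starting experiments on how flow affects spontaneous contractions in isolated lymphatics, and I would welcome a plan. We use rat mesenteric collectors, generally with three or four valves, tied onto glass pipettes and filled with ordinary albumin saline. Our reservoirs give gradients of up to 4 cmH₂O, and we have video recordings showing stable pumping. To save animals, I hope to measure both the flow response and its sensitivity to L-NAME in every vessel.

What stands out is the combination of three or four valves with such a small gradient. Those vessels usually keep pumping unchanged however healthy they are, apparently because their resistance limits shear. I would divide the work as follows.

Make two-valve segments your main group, with nothing added to the albumin saline. Most are inhibited by flow, so each can serve as its own control. After equilibration, compare 3/3 with 4/2 and 5/1 cmH₂O inlet/outlet pressures, holding each for two minutes. Let contractions recover, superfuse 100 µM L-NAME for 20–30 minutes and run the sequence again.

Keep long segments for questions that require length. Supply 1 mM L-arginine in their luminal solution, including the pipettes and tubing, and expect frequency and amplitude to decline in most. Present this as enhanced nitric oxide signalling. Do not reuse these vessels for blockade, since the added substrate frequently defeats L-NAME and could falsely suggest another mediator.

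The evidence behind this plan is slim, so begin by checking that short segments respond on your equipment.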